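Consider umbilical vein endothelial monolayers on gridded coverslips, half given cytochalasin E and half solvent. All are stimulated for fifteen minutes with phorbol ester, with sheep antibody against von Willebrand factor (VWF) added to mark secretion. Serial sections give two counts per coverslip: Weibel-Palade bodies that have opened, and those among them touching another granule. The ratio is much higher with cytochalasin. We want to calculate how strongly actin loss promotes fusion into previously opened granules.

Most people would subtract the solvent ratio from the drug ratio, assuming that the shared antibody cancels. To see why it does not, consider how an event arises.

A second granule needs a target that is both present and receptive. Cytochalasin alone can keep the target open for over 300 seconds without raising cumulative fusion, so presence is insufficient. In the favoured model, receptiveness ends when clathrin-mediated retrieval removes fusion machinery. Antibody traps VWF, and when expulsion is also weakened, retained cargo stalls that retrieval. Two individually mild changes then have a large joint effect.

Let d and a equal 1 when drug and antibody, respectively, are present during stimulation, and 0 otherwise. The cumulative fraction is

F(d,a) = B + Dd + Aa + Ida,

where B is baseline, D and A are the separate effects, and I is their interaction. The obvious subtraction gives

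F(1,1) − F(0,1) = D + I.

Only A has cancelled, and finding A small says nothing about I. We therefore need all four conditions:

D = F(1,0) − F(0,0)

I = [F(1,1) − F(0,1)] − D.

To measure F without live antibody, fix first and label unpermeabilised cells with anti-VWF and 10 nm gold. Treat every arm this way, and score clear membrane contacts through serial sections. Expect B around 0.1, D near zero and I of several tenths, although these guides rest on thin evidence.

Three checks follow. Slow scission should increase the coated buds connected to fused granules, excluding uncoated tubules. Blocking retrieval with Dynasore (25 µM, 15 minutes beforehand) or, separately, AP-2 depletion should raise F, provided transferrin uptake is confirmed blocked. Finally, antibody-free movies of fluorescent VWF should show sequential fusion, at lower frequency because emptied granules are invisible.

Contact remains a proxy, and accumulation of fusion machinery is inferred. Even a positive D could reflect impaired release or retrieval.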